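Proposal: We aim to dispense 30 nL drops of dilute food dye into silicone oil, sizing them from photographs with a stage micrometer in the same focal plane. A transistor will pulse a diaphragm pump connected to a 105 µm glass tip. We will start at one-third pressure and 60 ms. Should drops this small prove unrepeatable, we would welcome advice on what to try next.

Review: A sizing error from magnification would be most readers' first concern, but the micrometer beside the drops takes care of that.

What matters more is that the source is restarted for every shot, while the outlet stays shut until a certain pressure is reached. Under those conditions, a weak source probably lingers near the opening point, so that tiny variations decide whether anything comes out. Extending the pulse restores reliability, but only by delivering more.

Your pump is that source, and surface tension holds the outlet shut. The natural fallback, still lower pressure for still longer, would therefore lead away from your target. At reduced pressure, expect stable drops to bottom out near 50 nL, and you might wrongly abandon the tip.

Go to maximum pressure with pulses of 10 ms or less, which reaches about 25 nL without a restrictor. That value comes from one instrument, so calibrate yours. Shorten from 10 ms in 1–2 ms steps, with replicates, to find where stability ends. Then adjust the duration within the stable range until drops measure about 386 µm across, and confirm with a fresh batch, allowing roughly 15% scatter.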